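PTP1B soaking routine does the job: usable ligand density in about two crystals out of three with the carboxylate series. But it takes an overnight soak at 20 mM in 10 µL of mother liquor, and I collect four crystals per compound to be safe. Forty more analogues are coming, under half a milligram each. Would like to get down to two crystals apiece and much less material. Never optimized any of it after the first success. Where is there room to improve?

The easiest saving is volume. At a molecular weight of 400, each soak uses 80 µg, whereas 1 µL at the same 20 mM uses 8 µg and holds two or three crystals. I'd shrink the drop first and keep the concentration, since weak binders may need it.

- Dissolve each analogue at 200 mM in DMSO if it will go (about 5 µL for 0.4 mg), provided the crystals tolerate 10%. Otherwise, dry an aliquot in the well and add mother liquor. Seal over reservoir, because small drops evaporate quickly.
- Check the pH of a mock soak. Free acid at 20 mM can shift a weak buffer, so use 100 mM buffer or add an equivalent of NaOH.
- Use young crystals and fresh DTT or TCEP at 1 to 2 mM. Oxidation of Cys215 distorts the site, so look for it in your old empty maps.
- Freeze three crystals, but collect the extras only as needed. With independent failures, two give about an 89% chance of success, against 99% for four. If past failures cluster by compound, suspect solubility or affinity, which extra crystals won't fix.

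Before the analogues arrive, try one strong and one weak known binder overnight in 1 µL at 20 and 5 mM, three crystals each. Adopt 5 mM only if the weak one holds up.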